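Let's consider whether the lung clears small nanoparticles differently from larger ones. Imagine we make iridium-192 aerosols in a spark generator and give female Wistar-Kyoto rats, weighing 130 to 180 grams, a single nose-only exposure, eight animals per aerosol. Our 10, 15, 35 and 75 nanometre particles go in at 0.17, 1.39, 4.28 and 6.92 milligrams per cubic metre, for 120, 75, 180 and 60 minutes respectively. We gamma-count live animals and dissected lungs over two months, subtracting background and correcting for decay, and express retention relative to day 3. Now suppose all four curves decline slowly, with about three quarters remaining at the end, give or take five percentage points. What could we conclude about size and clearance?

A particle landing on an airway is mostly carried off by mucus and swallowed within the first days, so normalising to day 3 largely removes size-dependent differences in deposition site. One landing in an alveolus meets surfactant, then a macrophage or the epithelium. Iridium barely dissolves, so its label continues to report particles.

The macrophage could slow down if overfilled, and concentration multiplied by time differs almost fortyfold between groups. However, at roughly 0.15 litres of air per minute, the rats inhale only about 3 to 120 micrograms and deposit a fraction of that. Overload generally requires around a milligram per lung. Even allowing a lower threshold for nanoparticles, it is unlikely here, and the least burdened group clears just as slowly as the most burdened.

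The supported conclusion is that long-term lung clearance of these iridium particles is slow and shows no substantial size dependence between 10 and 75 nanometres. Three quarters remaining implies a half-time of roughly 140 days, if the decline is exponential. Differences of a few percentage points remain possible, as do differences in clearance before day 3, location within the lung, or minor transfer to other organs.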